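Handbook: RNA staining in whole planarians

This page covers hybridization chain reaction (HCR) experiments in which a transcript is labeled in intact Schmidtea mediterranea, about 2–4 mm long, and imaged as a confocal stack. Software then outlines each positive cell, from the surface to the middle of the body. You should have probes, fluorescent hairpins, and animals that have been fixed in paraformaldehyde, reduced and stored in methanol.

1. Rehydrate and bleach in formamide/peroxide to remove pigment.
2. Incubate in DEEP-Clear S1 for 30 minutes at 37°C, then wash in SSCT (5× SSC, 0.1% Triton X-100). This step matters most, because it both brightens cells and labels the interior evenly. The familiar proteinase K digestion helps penetration but barely raises brightness, and adds nothing to S1.
3. Prehybridize for 30 minutes and hybridize with 10 nM probes for two hours, both at 37°C. Overnight is unnecessary.
4. Wash four times for 30 minutes in HCR wash buffer at about 23°C, which roughly triples the signal over 37°C. Stringency is lower, so include biological negative and no-probe controls.
5. Rinse in SSCT, equilibrate in amplification buffer, and amplify overnight at room temperature with 60 nM of each hairpin.
6. Wash in SSCT for over an hour. Post-fix in 4% paraformaldehyde, quench in 0.125 M glycine (ten minutes each), and rewash.
7. Mount in ProLong Glass to prevent drift. Scale S4 abolishes the fluorescence.
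8. Compare automated and manual counts in single deep planes, since supporting evidence is limited and concerns only signal quality.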